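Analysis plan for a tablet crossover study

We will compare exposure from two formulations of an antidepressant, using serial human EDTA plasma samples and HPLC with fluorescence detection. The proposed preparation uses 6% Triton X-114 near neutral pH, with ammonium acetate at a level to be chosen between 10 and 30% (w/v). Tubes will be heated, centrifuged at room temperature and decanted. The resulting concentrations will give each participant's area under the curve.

At 20–30% salt, a second aqueous layer can form beneath the surfactant, escape decanting and dilute the extract. Any level above 10% will therefore require a layer count in spiked plasma.

If the surfactant lies lowest, we will decant. If it lies between aqueous layers, we will decant and test microsyringe removal of the lower one, comparing volume, recovery and matrix effect against decanting alone and against 10% salt. We will adopt removal if it performs better, and otherwise revert.

Our default will be 10% with decanting, accepting slightly lower recovery than at 20% in exchange for two layers.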